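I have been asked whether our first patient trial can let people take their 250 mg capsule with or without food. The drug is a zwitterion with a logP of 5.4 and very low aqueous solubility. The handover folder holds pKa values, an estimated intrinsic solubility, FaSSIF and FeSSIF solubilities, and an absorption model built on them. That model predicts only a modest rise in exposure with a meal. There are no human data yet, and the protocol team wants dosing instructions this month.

The instruction depends on the fed-to-fasted exposure ratio, and I trust its denominator least. The model's partition coefficients came from media without fatty acids. For this kind of molecule, oleic acid can cut fasted solubility by about half, so the modest food effect could reflect an optimistic fasted prediction. That concern rests on one compound, so I need our own measurements.

First, I will make four media. The fasted base is 3 mM taurocholate with 0.75 mM phosphatidylcholine, with or without 0.53 mg/mL oleic acid plus 0.027 mg/mL cholesterol. The fed base is 15 mM and 3.75 mM, with or without 6.5 mg/mL oleic acid plus 0.72 mg/mL cholesterol. I will dry down the mixed ethanolic stocks and redisperse them in phosphate, using acetate at pH 5.

Next, I will measure fasted solubilities at pH 6.5 and fed solubilities at pH 5, 6.5 and 7, noting final pH. The fed shift can reverse with pH, so my dilutions must cover fivefold either way.

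Then comes the step that matters most, which is fitting the standard pair and the supplemented pair separately. The equation is S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), with neutral and ionized aqueous solubilities S0 and Si, their coefficients Kn and Ki, bile salt molarity B, and W = 55.6 M. It has no lipid term, so pooling would blur the difference I need. I will fit fasted pH 6.5 and fed pH 5, examine the fasted residual, and see where the remaining points depart.

I will also compare cell permeability in fasted and fed media, below saturation and at one pH. If micelles raise it, I will consider letting total concentration drive absorption.

Finally, I will simulate both meal states with each set, varying our estimated S0. I will report both ratios, leaning provisionally on the supplemented one. If they imply different instructions, I will advise against unrestricted dosing until human data, including fasted exposure, settle it.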